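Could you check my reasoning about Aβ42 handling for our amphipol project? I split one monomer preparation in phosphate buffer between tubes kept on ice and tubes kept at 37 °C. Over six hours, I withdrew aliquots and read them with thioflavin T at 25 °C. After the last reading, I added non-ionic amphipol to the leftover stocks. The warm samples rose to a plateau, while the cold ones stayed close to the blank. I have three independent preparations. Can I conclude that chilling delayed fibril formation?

The amphipol went in after your last reading, so every measured aliquot contained only peptide, buffer and dye. You can interpret these curves in the ordinary way.

Timing matters because Aβ42 monomer incubated with non-ionic amphipol can produce plentiful fibrils with very little fluorescence. The polymer may cover the dye's binding sites, although that is unproven. It can also keep oligomers previously formed in detergent free of fibrils, giving a similarly low signal. Such mixtures need electron microscopy before anyone claims inhibition. Your aliquots never met the polymer, and reading them all at 25 °C also removes the direct effect of temperature on dye brightness.

Proceed with the standard analysis.

1. Subtract the matching blank of buffer and dye from each reading, and confirm that the brightest samples are within the detector's range.

2. Plot the corrected signal against time for each preparation, with warm and cold samples on the same scale. Do not normalize the cold trace to its own maximum, because that would magnify noise.

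3. For each warm trace, calculate the midpoint as baseline + (plateau − baseline) / 2. Interpolate the time at which the trace crosses that value to obtain its half-time.

4. Report the mean and spread of the three half-times, treating each independent preparation as one replicate.

5. For the cold samples, state that no appreciable rise occurred within six hours. Do not fit a sigmoid to a flat line.

You can then conclude that chilling delayed fibril formation, as followed by thioflavin T, over the period measured. As always, a flat trace does not prove that the peptide is entirely monomeric, since small oligomers often give little signal. Your question about the delay needs no further experiment.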